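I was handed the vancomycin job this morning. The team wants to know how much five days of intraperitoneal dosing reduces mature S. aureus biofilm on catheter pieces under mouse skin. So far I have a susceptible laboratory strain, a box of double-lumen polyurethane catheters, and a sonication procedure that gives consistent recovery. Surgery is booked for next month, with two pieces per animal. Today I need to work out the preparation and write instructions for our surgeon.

I should open the pieces lengthwise before they meet any bacteria, and have them implanted lumen down, flat against the tissue. Left whole, they would be stagnant tubes stoppered by host tissue and leukocytes. Vancomycin might barely get in, and I would shake the protected cells loose at harvest and mistake them for drug failure.

I'll use 7 mm lengths and inspect both channels after cutting. Then come serum overnight, 90 minutes at 37°C with roughly 10⁶ cells/mL, and a rinse. Plating spares will tell me whether attachment is even. The surgeon's sheet must say that nothing can be flipped or stacked, controls included.

Day three is my provisional start for dosing, but that estimate assumes dexamethasone immunosuppression, so I need to find our own plateau. I'll pilot 55 mg/kg twice daily against vehicle, adding whole pieces because the advantage of opening them isn't firmly measured.

My result will be vehicle minus treated mean log10 CFU, using one average per mouse. I mustn't present it as evidence that we could clear a closed line.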